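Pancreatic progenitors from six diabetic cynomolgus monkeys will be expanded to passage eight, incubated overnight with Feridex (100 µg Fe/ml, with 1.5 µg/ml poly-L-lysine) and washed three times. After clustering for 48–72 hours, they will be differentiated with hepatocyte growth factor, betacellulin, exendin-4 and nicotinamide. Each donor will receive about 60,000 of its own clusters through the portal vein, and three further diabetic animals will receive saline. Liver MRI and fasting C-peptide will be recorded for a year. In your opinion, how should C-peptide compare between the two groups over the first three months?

If this study ended with convincing liver images but no C-peptide benefit, I would look first at what went into the portal vein. MRI detects iron whether or not the cells make insulin, and saline controls say nothing about the quality of differentiation. Could the label itself have spoiled it? Feridex with poly-L-lysine is largely held in endosomes and lysosomes, where it dissolves slowly and the released iron is buffered by ferritin. Your overnight exposure is in the usual labelling range, and islet cells generally keep making and secreting insulin after such loading. To erase the group difference, the label would have to block most endocrine differentiation or kill most of the cells. A small effect is possible, but one that large is unlikely.

The more relevant limit is potency. Progenitors expanded to passage eight and treated with these factors usually yield immature cells containing much less insulin than native beta cells, and some clusters will be lost to the immediate blood-mediated inflammatory reaction in the liver. Your 60,000 clusters therefore will not perform like 60,000 islets. Still, that is a substantial dose for a monkey weighing a few kilograms, autologous cells avoid allogeneic rejection, and severely diabetic controls provide a low background against which even modest secretion should show. This mainly affects the size of the benefit.

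I would expect fasting C-peptide to rise above baseline and above the saline group within the first several weeks, and to remain higher through three months, while the controls stay low and roughly flat. The rise will probably be partial, leaving values below those of healthy monkeys and some continuing need for insulin. Keep the interval since the last insulin dose consistent and record glucose with each sample. I would not expect the iron label to change that comparison.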